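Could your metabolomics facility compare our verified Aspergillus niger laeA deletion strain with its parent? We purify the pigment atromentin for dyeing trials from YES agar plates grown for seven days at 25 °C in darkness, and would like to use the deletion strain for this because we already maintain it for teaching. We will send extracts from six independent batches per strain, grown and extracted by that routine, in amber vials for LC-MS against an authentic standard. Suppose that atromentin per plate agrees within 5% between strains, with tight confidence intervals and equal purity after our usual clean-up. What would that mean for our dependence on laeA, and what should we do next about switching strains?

It helps to follow the two strains from plate to vial and ask where their histories differ. They get the same medium, temperature, darkness, growing time and extraction, and the deletion has been verified. LaeA regulates many fungal secondary metabolites, so equal yields might feel surprising, but its influence varies with the compound and the growth conditions. Surprise alone is no reason to distrust six independent batches.

The deletion strain might grow or sporulate differently, so equal pigment per plate could conceal unequal pigment per gram of fungus. It might also reach the same total at a different pace. Both would matter in a study of gene regulation. You, however, harvest whole plates on day seven, so the amount per plate on that day is exactly what you need to know.

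Next, could something shared make unequal strains look equal? An overloaded detector can flatten differences, but ordinary quantification against your standard keeps samples within the calibrated range. That standard also lets us check retention time and mass, so another pigment is unlikely to be mistaken for atromentin. Your extraction might recover only part of what is present, but it is the extraction you use in production, so it measures what you can actually collect. Light damage is limited by the dark incubation and amber vials.

Finally, losing laeA could change which other compounds accompany the pigment, and that could matter for dyeing. Equal purity after your usual clean-up answers this reasonably well, since the cleaned material is what touches the fabric.

Yes, we can run the comparison. That result would mean you do not need laeA to obtain your usual atromentin yield and purity on YES agar after seven days at 25 °C in darkness. I would be confident of that for your routine, though it says little about other conditions. Switch to the deletion strain and keep your procedure as it is.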